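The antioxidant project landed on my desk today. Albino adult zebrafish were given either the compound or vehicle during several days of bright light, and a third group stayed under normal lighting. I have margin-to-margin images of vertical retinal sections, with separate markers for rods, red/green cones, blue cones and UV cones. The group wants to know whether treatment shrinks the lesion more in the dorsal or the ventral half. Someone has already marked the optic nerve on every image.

These images arise when light injures a region of the retinal cup and the blade cuts across it, leaving a damaged stretch along an arc. The nerve exits ventral to that arc's middle. If I split there, any rescue between the nerve and the middle will be credited to dorsal retina even though it happened in the ventral half.

So I will trace the full length, L, starting ventrally, and divide at L/2. Each subtype gets its own ventral border, a, and dorsal border, b. Rod loss fades gradually, so I will require at least a 50% drop in rhodopsin relative to the same position in unlesioned fish. Ventral extent is then max(0, min(b, L/2) − a), and dorsal extent is max(0, b − max(a, L/2)). I will express both as percentages of L/2 and compare each fish's dorsal-minus-ventral difference between treatments.

I cannot predict the pattern in albinos after long exposure from briefly exposed pigmented fish. I will plot our vehicle lesions against both landmarks to see where they actually fall.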